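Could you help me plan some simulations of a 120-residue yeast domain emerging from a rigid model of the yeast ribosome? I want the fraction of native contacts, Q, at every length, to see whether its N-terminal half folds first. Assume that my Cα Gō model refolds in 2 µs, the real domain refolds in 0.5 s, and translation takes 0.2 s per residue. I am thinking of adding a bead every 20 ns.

Change the growth interval before anything else. In Brownian dynamics of the small protein CI2 in a repulsive ribosome, overly fast growth raises Q during synthesis. The same effect in your system could look just like early N-terminal folding, so you cannot treat a fast run as a lower bound. Your protein and tunnel differ, so you need to find your own safe interval.

1. Scale the contact energy and dihedral barriers together to reproduce the experimental folding free energy, and confirm the refolding time with those parameters.
2. Estimate the interval as the real time per residue multiplied by simulated refolding time over experimental refolding time. Your figures give 0.2 s × (2 µs / 0.5 s) = 800 ns, forty times your proposal.
3. Run about 50 trajectories at 800 ns per residue and about five at 8 µs.
4. Compare mean Q at every length. Accept the shorter interval when the profiles agree within sampling uncertainty, and otherwise lengthen it and repeat.

Start at 800 ns, and judge the N-terminal half only from a profile that passes this comparison.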